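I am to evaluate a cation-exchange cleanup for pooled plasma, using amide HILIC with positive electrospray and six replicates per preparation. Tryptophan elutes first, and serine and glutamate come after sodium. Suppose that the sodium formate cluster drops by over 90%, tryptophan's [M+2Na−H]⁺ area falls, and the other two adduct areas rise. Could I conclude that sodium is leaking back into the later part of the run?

That would treat the crude sample as an honest baseline. But a crude sample can contain things that restrain the very process used to measure it, so its readings start low. I remember that plasma digested with a protease shows more cleavage after dialysis, because small solutes had been holding the reaction back.

My restraining solute would be sodium, acting on ionization. Adduct area depends roughly on recovery, ionization efficiency and the fraction forming adducts. If I read it as a sodium meter, I would overlook the efficiency term and go hunting for a leak that may not exist.

So I couldn't draw that conclusion. Successful desalting can increase disodium areas for polar amino acids eluting after sodium, with decreases only among the earliest, least polar ones. The likely reason is that suppression limits the later compounds more than sodium supply does, although this is unproven. I'll tabulate protonated and adduct areas separately. Then I'll infuse labelled serine and glutamate after the column while injecting each extract and a solvent blank. If the explanation holds, desalted plasma should show less suppression at their retention times.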